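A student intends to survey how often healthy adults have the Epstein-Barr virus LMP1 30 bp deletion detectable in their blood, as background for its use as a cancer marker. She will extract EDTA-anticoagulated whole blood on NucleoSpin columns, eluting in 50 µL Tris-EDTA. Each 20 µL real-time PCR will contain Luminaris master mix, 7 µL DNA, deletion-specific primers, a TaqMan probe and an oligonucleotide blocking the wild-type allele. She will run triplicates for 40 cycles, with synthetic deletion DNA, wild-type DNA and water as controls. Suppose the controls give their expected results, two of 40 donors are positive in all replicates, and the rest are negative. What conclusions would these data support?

The controls differ from the samples in lacking a blood-derived matrix, so they cannot exclude inhibition. Silica columns normally remove haem and anticoagulant well, however. Standard Tris-EDTA would contribute about 0.35 mM EDTA to each reaction, against several millimolar magnesium. Concealing a clear positive would require a delay of several cycles or outright failure, which is unlikely across these extracts. Spiking a few negatives with dilute deletion DNA would check this.

Target abundance matters more. Assuming 200 µL of blood is extracted, each well represents at most 28 µL, or roughly ten thousand B cells. Healthy carriers typically have only around one to a few tens of infected cells per million B cells, so many wells will receive no viral DNA. Synthetic controls do not share this sampling limit. A negative donor could therefore be uninfected, carry wild-type virus, or carry the deletion variant below detection. This would invalidate an estimate of carriage, but the stated aim is detectability. Nor would the limit necessarily cancel in a comparison with patients, whose higher viral loads could increase detection without any difference in strain frequency.

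The data support detection of the deletion in 2 of 40 healthy donors, or 5%, with an exact 95% interval of roughly 1 to 17%, using this assay and blood input. Consistent replicates and clean controls make both positives credible, so a positive blood result is not exclusive to cancer. The data do not show that the other 38 lack the variant, or that the deletion is associated with cancer.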